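When does "no response" really mean none? Consider yeast tested with calcofluor, a dye that slows growth when the wall contains chitin. On rich medium, a moderate dose catches strains with strongly restored chitin but misses partial recovery. Buffered synthetic medium exposes those strains, possibly by increasing chitin production.

Now consider embryonic neurons growing on stripes of a guidance protein. At the customary concentration, one population avoids the stripes while another spreads evenly, seemingly indifferent. Use five times as much, and the second population gathers on them. Both tests draw a line, and everything beneath it looks like zero.

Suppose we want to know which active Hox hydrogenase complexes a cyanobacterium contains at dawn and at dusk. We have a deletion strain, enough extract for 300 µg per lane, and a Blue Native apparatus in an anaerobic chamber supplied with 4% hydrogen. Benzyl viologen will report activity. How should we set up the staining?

Notice that we want every member of a mixed population to answer, and a dose that satisfies some may never rouse the others. Our complexes are the neuron populations, and hydrogen is the protein on the stripes. If we simply accept the chamber's supply, we risk calling an active complex absent at dusk when it merely needs more substrate.

For the remedy, follow the neurons and raise the dose. The yeast need a different medium instead, because extra dye also harms strains without extra chitin, but they remind us to keep a specificity control.

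With Hox, a few percent hydrogen can leave even a major complex unseen. So seal the gel, deletion lane included, in anoxic buffer with 1 mM benzyl viologen. Flush with 100% hydrogen at a safely vented station and stain under it until no further bands arrive. Compare dawn with dusk on that gel, and treat a matched chamber-gas gel only as a guide to hydrogen dependence.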